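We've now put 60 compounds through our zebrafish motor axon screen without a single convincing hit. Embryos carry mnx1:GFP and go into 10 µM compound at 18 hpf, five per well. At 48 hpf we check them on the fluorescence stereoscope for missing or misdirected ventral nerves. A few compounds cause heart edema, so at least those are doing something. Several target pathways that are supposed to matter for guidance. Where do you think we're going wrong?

My best bet is that you're dosing too late and scoring too late and coarsely. The first motor axons leave the cord around 17 hpf, so anterior pioneers are navigating before much drug gets in. By 48 hpf, delayed axons can catch up, and secondary axons obscure individual errors.

- Fix timing first. Dose at 12 to 14 hpf, safely after gastrulation, and score at 26 to 30 hpf.
- Look closer, since a stereoscope misses stalls and branches. Mount ten embryos laterally, image the same eight hemisegments at 20x, and score CaP length, branching and stalling at the horizontal myoseptum, blind to treatment.
- Check exposure, because edema doesn't show that a drug reached its intended target. Try 3, 10 and 30 µM on dechorionated embryos in 0.5% DMSO.

Before screening more, prove you can detect a known defect, using plod3 (diwanka) or plxna3 mutants or crispants. If you miss those on the stereoscope, the readout needs changing. Then run five of your best pathway compounds with both dosing times and both scoring times to see which matters. Check somite shape and developmental stage too, as muscle defects and general delay produce false hits.

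If the controls work but the compounds still don't, redundant cues may be compensating. Rescreen in a sensitized background, such as a partial plxna3 knockdown.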